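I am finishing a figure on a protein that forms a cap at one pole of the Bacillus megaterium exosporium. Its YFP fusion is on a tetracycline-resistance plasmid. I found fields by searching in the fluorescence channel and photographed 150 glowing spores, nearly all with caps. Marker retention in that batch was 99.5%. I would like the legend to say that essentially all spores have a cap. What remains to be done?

Your images describe only the spores that glow. With a plasmid, a sizable share may be dark despite 99.5% retention, and searching by fluorescence overlooks them. Select about 300 spores in brightfield, then score YFP against an untagged control. Report the labeled fraction, and separately the fraction of labeled spores with caps. Before making a population claim, repeat this with a single-copy fusion integrated at the amylase locus. Anticipate fainter signal on upwards of 90% of spores, but rely on your own count, as that figure comes from only one species.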